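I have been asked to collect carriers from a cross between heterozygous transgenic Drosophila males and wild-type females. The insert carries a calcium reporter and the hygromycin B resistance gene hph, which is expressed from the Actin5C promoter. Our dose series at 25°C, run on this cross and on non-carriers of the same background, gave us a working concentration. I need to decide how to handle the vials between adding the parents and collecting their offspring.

My first thought is whether the resistance gene needs switching on. That matters when an Hsp70 promoter drives hph, because leaky expression at 25°C can be too weak to protect carriers, and repeated 37°C heat shocks may be needed during development. Here the promoter is Actin5C, which is constitutive, so heating should add stress without adding protection. I will use our working dose and leave the vials at 25°C throughout. I expect about half as many adults as on vehicle food, and I will confirm by PCR that they are carriers.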